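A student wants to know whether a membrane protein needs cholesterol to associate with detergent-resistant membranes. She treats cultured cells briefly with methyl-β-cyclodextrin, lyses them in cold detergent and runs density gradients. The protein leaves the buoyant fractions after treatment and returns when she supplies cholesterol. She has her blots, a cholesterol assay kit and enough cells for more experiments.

**Question 1. Would the rescue plus a cholesterol assay settle the matter?**

No, because neither identifies everything that was removed. Mild cyclodextrin treatment can displace a protein while phosphatidylcholine and sphingolipids fall and bulk cholesterol appears unchanged. Added cholesterol can still rescue, possibly by restoring membrane order in place of the missing lipids.

**Question 2. What should she do next?**

She should measure several lipid classes. In at least three independent experiments, she prepares vehicle, treated, add-back and time-matched recovery dishes beside those for gradients. She washes and breaks the cells, removes nuclei and pellets membranes without detergent at 100,000 × g for an hour. She assays protein and cholesterol, and blots total target and flotillin to tell movement from loss.

For every condition, she extracts lipids with chloroform and methanol and quantifies phosphatidylcholine and sphingolipids, using mass spectrometry or thin-layer chromatography with standards and linear-range densitometry. Each lipid is expressed per milligram of protein, and its fractional loss is 1 − treated/vehicle.

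Even if cholesterol is unchanged, she runs the gradients at that dose and divides buoyant signal by total signal for both target and flotillin.

**Question 3. What may she conclude?**

If cholesterol alone falls, and add-back returns it and flotation to baseline, cholesterol loss is a supported cause. If other lipids fall or go unmeasured, she reports a cyclodextrin-sensitive association reversed by cholesterol loading. Excess cholesterol or persistently low levels of other lipids after add-back could indicate compensation. Establishing cholesterol's role requires lowering it independently, for example by reducing synthesis, and seeing the same shift. Displacement would still not prove the cause of any functional change.

The evidence is limited and laboratories differ, with many seeing substantial cholesterol removal. Bulk assays can also miss plasma membrane losses. She must check which lipids fall in her own cells.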